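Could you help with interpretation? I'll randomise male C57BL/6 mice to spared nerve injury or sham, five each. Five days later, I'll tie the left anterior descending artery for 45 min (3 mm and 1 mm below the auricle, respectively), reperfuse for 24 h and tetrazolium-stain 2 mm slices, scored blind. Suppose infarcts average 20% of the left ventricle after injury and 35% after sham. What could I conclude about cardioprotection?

Infarct size depends heavily on how much muscle loses its blood supply, so the position of the tie matters. Ordinary variation in hand placement would mostly add scatter across randomised groups. Your plan, however, builds in a difference: the nerve-injured mice are tied 3 mm below the auricle and the shams 1 mm below it.

A mouse left ventricle is only roughly 7 to 8 mm long, so 2 mm is a substantial distance. The lower tie leaves more of the wall and its arterial branches perfused, giving the nerve-injured mice a smaller area at risk. That pushes their infarcts down, in exactly the direction you would read as protection.

The effect could account for the whole result. As an illustration, if the lower tie endangers 33% of the ventricle and the higher tie 58%, and 60% of the endangered muscle dies in both groups, you get infarcts of about 20% and 35% with no protection at all. Tetrazolium distinguishes living from dead tissue, but cannot tell muscle that survived ischaemia from muscle that was never ischaemic. Blind scoring and additional mice would not remove this bias.

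Use the same ligation site in both groups, ideally with the surgeon unaware of allocation. At 24 hours, retie the suture at that site and perfuse Evans blue before tetrazolium staining. Then confirm that the areas at risk are comparable and express each infarct as a percentage of its area at risk. Slices of 1 mm would also sample such a small heart better. A lower infarct fraction under those conditions would support protection.

As planned, you could not conclude that nerve injury is cardioprotective, because the different ligation sites alone could produce 20% versus 35%.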